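How can an accurate sequence give a wrong answer? Consider, dear student, the cattle bacterium Mycoplasma bovirhinis. Primers based on its reference strain amplify one version of a drug-target gene and pass over a divergent second version. A mutation linked to poor antibiotic susceptibility often sits only in the second, so the isolate looks normal. A test's success with the familiar form cannot vouch for the others.

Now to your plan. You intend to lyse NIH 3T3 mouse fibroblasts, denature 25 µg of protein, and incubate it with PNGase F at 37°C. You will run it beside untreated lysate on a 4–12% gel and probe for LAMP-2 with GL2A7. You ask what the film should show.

You too are relying on one recognition event for two forms, and whichever lacks the necessary feature will drop from view. Your antibody, like those primers, may report only the familiar one, persuading you that digestion destroyed the protein.

Expect a broad untreated band at 100–110 kDa, but be ready for a blank digested lane. GL2A7 can lose its signal after PNGase F, possibly through dependence on a glycan. Labs have had differing results, so see for yourself. Put your untreated sample through the same heating and incubation, and confirm with C54H11 that LAMP-1 survives and shifts. To show LAMP-2 arriving at 40–50 kDa, probe a duplicate blot with an antibody validated on the deglycosylated protein.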